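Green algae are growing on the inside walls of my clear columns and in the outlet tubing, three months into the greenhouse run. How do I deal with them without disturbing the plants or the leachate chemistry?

Block the light and let them fade. Wrap the columns in aluminium foil or black and white plastic film, white side out so they stay cool, and cover the tubing and collection bottles too. Treat every column alike on the same day, including controls.

- Replace the outlet tubing just after a collection, ideally with opaque tubing of the same material, rinsed with deionised water. Alternatively, detach it, clean it with dilute bleach and rinse thoroughly. Slope it so it drains.
- Leave the wall film in place, because scraping disturbs roots and opens flow paths down the sides.
- Swap in clean bottles, and keep the irrigation water dark so it doesn't reseed the columns.
- If the surface is green too, add a loose opaque collar around the stems, leaving room for watering and air.

Keep bleach, peroxide and copper algaecides out of the columns, as they can harm roots and alter the chemistry.

Growth should stop promptly, though the colour may take weeks to go. Dying algae can release a little organic carbon and nutrients, so record the date and flag the next two or three collections. Live algae can raise pH and take up nutrients, so check your recent data for drift as well. A taped flap in each sleeve lets you keep inspecting the roots.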